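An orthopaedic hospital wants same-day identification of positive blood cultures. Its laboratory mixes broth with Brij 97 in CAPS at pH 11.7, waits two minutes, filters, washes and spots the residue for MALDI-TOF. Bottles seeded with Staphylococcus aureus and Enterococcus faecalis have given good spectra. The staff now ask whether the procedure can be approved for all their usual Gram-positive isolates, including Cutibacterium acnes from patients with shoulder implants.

The name that stands out is C. acnes, which can fail completely in this preparation despite its thick wall. The buffer reportedly lyses it, and the remains are lost during filtration. Neisseria meningitidis often suffers likewise. Success with two cocci therefore cannot justify approval for all Gram-positives, and adding formic acid afterwards cannot restore missing material.

Approve each species separately. First confirm that its colonies identify, which excludes a database gap. Then process seeded bottles containing blood, with Escherichia coli as a positive control.

If a species fails repeatedly, divide a blood-free suspension equally. Give one portion two minutes in buffer and the other two minutes in saline, filter both, and compare spectra. Calculate relative recovery as cells retained after buffer divided by cells retained after saline. Count microscopically, since dead but intact cells remain identifiable. If only the buffer portion fails, change the lysis chemistry.

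The evidence for lysis is thin and laboratories report mixed results, so run these checks locally. Meanwhile, identify C. acnes from anaerobic subculture of untreated broth.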